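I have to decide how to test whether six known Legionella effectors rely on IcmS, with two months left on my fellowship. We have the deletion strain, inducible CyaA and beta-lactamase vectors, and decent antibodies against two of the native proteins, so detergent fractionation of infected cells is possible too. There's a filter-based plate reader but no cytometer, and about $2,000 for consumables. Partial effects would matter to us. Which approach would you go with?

I would use CyaA for all six. It is sensitive and has a wide range, which suits partial effects, and the cAMP ELISA needs only an absorbance filter, usually 450 or 405 nm.

- In weeks one to three, fuse CyaA to each effector's N terminus, leaving the C-terminal signal free, and transform wild type and ΔicmS. Add RalF as a largely independent control, SidG as a dependent one, and one fusion in dotA for background. Start building a complemented strain now.
- In week four, pilot the harvest time, infection and lysate dilutions. Induce with 0.5 to 1 mM IPTG in early exponential phase for about 2.5 hours, and harvest in late exponential phase, when Dot/Icm already works. On entering stationary phase, ΔicmS degrades the coupling protein DotL, which can make independent effectors look partially dependent. Spin the bacteria onto differentiated U937 cells or your usual host at an MOI of about 30, and extract in dilute HCl after one hour, following the kit's instructions. If RalF export drops in the mutant despite equal expression, harvest earlier.
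- In weeks five and six, run three independent infections with triplicate wells. Blot every inoculum for CyaA, because lower fusion levels in the mutant can mimic a delivery defect. Analyze log ratios paired by day.
- Keep the last two weeks for repeats and complementation of the hits.

ELISA plates are the main expense, at very roughly $350 to $500 each, so get a quote and plan on three. Pooling each set of triplicates and assaying in duplicate takes about 36 wells per experiment, including uninfected cells. That leaves room for standards, the pilot and a small follow-up. Freeze the lysates and keep each wild type and mutant pair on the same plate. Differences below twofold will probably need extra replicates.

Beta-lactamase would be better if the fusions already existed and your reader had bottom reading with roughly 410 nm excitation and 460 and 530 nm emission filters. Otherwise, the costly substrate and saturating response count against it.

Fractionation covers only two effectors and is too noisy for modest differences. Keep it as a fallback if either of those fusions misbehaves, or to confirm a large effect at native expression. Native effectors often appear only near stationary phase, so DotL loss could exaggerate that effect.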